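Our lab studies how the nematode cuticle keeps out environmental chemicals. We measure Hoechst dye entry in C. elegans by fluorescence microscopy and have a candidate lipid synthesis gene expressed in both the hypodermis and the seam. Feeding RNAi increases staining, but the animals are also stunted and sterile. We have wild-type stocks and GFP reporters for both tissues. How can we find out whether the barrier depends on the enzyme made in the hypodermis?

The usual approach is to assume that any RNAi trigger will reach adjacent cells and to begin by building a transport-defective strain. That can greatly overestimate spread. An intron-spaced hairpin under a dpy-7 promoter, apparently dpy-7syn1, can strongly reduce hypodermal GFP with no visible loss from the seam. Work in your normal stocks and expect a local effect.

1. Take dpy-7syn1 as the driver. Its two altered GATA sites confine expression to the hypodermis. Native dpy-7 has weak activity in dividing seam cells, an untested but avoidable risk.
2. Lay out the construct as promoter, outron, sense fragment, intron spacer, antisense fragment and p10 3′UTR.
3. Amplify a few hundred base pairs of exon containing no BpiI or Esp3I sites. Use a vector with one entry site for each enzyme and non-palindromic overhangs, so that a single Golden Gate reaction inserts the product in both orientations. Make one construct for GFP and one for your enzyme.
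4. Introduce the GFP construct with a red co-marker and examine both tissue reporters at the stage you stain.
5. Choose an exposure for each tissue on non-carrier siblings and leave it unchanged for carriers. Longer exposures can saturate the seam and hide a decrease.
6. Score each animal's signals as absent, reduced or unchanged. Expect most carriers to show strong hypodermal silencing, though perhaps only about half will lose the signal entirely.
7. Should the seam dim, repeat in a sid-1 mutant. Signal that returns indicates transport, whereas signal that stays low suggests promoter leakage.
8. Introduce the enzyme construct and compare dye entry in carriers and non-carriers. Look for increased staining without stunting or sterility.

Treat the reporter check as necessary. Evidence for seam sparing is sparse and does not exclude modest knockdown. Experience elsewhere is also mixed, since RNA made in neurons or the pharynx can silence other tissues. Recheck whenever you change the promoter, array dose or stage.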